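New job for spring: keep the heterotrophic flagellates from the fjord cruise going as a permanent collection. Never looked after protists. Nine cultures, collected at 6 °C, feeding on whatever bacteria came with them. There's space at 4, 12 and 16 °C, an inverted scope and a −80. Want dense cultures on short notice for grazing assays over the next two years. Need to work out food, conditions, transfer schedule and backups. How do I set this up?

I'd keep lean stocks at 4 °C and grow dense cultures from them as needed. Cold-water flagellates can flourish briefly when warmed, then fail several transfers later.

1. Keep duplicates of each in the dark, using vented 25 cm² flasks with 10 to 20 mL of sterile seawater at fjord salinity.
2. Add one autoclaved barley or rice grain to feed the accompanying bacteria. Overfeeding depletes oxygen.
3. Transfer 1:10 every two weeks, stretching to four or more once you know each culture. Scrape first to collect attached cells, stagger the duplicates, and keep the parent flask.
4. Check weekly on the inverted scope, keeping flasks chilled. Open only one culture at a time.
5. For assays, inoculate seawater containing about 0.01% yeast extract, or washed bacteria at 10⁷ to 10⁸ per mL. Allow one to two weeks for roughly 10⁵ flagellates per mL. During busy periods, split these weekly so that one is always ready.
6. Keep a backup set in a separate refrigerator. Try freezing early in 5 to 10% DMSO at 1 °C per minute, and test regrowth before relying on it. Survival at −80 varies and declines, so borrow liquid nitrogen space if possible.

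Use 12 °C for faster production only if a culture holds its growth rate over five transfers there, and reacclimate it before assays. I'd skip 16 °C. If the cultures contain mixed flagellates, isolate clones early, since their composition will drift.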